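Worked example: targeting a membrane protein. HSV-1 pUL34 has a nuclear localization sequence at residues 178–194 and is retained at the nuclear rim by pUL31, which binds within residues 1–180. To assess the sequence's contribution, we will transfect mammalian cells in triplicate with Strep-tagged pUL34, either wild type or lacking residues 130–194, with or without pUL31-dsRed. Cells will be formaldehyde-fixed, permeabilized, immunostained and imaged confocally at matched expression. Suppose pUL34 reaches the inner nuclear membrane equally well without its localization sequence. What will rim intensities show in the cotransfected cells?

Rim intensity depends on both arrival at the inner nuclear membrane and retention there. If arrival is unaffected, equal intensities would follow only if both forms of pUL34 still bind pUL31.

The deletion makes that unlikely. The localization sequence spans residues 178–194, but removing 130–194 also takes out residues 130–180, which are 51 of the 180 residues in the binding region. Binding could survive only if this stretch were dispensable for both contact and folding. Since it is more than a quarter of a compact domain, loss of binding is much the likelier outcome. The mutant would still reach the inner membrane, but would diffuse back into the outer membrane and ER. Matching expression does not correct this.

In cotransfected cells, wild-type pUL34 should therefore give a bright rim with pUL31-dsRed recruited to it. The mutant should give a weaker rim and more ER staining, much as it does without pUL31, while pUL31-dsRed remains largely nucleoplasmic. This would resemble an import defect but would actually reflect lost retention. Testing the localization sequence requires substituting its basic residues beyond position 180, or deleting only 181–194, and confirming by Strep pull-down that pUL31 still binds.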